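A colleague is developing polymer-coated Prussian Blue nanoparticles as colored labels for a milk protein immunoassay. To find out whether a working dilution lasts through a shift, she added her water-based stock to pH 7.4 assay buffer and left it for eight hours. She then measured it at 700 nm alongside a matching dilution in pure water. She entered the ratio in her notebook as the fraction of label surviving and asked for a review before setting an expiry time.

Measure the label in assay buffer immediately after mixing, and make that the denominator. The notebook ratio cannot give survival, because intact Prussian Blue absorbs differently in the two liquids. Going from water to pH 7.4 pushes its band to shorter wavelengths and can remove about 20% of the signal in seconds. Acid reverses this change. A label that lasted the whole shift could therefore appear to have partly decomposed.

For the repeat, she should bring the buffer to working temperature, blank on it, add stock, and read each tube within a minute. Staying at 700 nm is fine. After confirming that the pH is unchanged at eight hours, she should report 100 × A(8 h)/A(initial) for each tube.

The size of the immediate drop is not established for her coating, so she should not apply a standard correction. She can check its nature by returning a freshly mixed aliquot to the stock's pH, allowing for the added volume and watching for aggregation. A restored spectrum supports a reversible change, while incomplete recovery suggests some real loss.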